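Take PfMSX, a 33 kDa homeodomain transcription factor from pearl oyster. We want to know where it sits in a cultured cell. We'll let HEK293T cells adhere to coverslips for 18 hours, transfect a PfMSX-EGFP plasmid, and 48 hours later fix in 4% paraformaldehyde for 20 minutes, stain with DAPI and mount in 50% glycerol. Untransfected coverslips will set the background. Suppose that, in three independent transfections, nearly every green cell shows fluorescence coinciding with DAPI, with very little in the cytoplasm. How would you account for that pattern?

We would conclude that PfMSX is a nuclear protein in these cells, and that it carries the attached EGFP into the nucleus with it.

This fits the way homeodomain proteins work. They are made in the cytoplasm but act on DNA, and they commonly have clusters of lysine and arginine at the ends of the homeodomain that serve as nuclear localisation signals. The importins that recognise such signals are well conserved among animals, so we can reasonably expect a human cell to import an oyster protein. Once inside, the protein can also be retained by binding to chromatin.

We might wonder whether the tag is responsible, since EGFP can enter the nucleus by itself and we have no EGFP-only coverslip. For that to explain the result, EGFP would have to concentrate there and leave the cytoplasm nearly empty. It does not behave that way. At about 27 kDa, free EGFP diffuses through nuclear pores in both directions and lights up the whole cell, so any substantial amount cleaved from the fusion would give us obvious cytoplasmic fluorescence. The intact fusion, at about 60 kDa, diffuses through the pores much more slowly, and diffusion alone could only even out its concentration. The strong nuclear enrichment therefore requires import or retention conferred by the PfMSX portion.

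The untransfected coverslips let us distinguish this signal from autofluorescence, and paraformaldehyde fixation holds soluble cytoplasmic protein in place well enough that we would see it if much were there. Finding the same pattern in nearly every green cell, across three transfections, also tells us that it is the usual behaviour of the protein.

We would report that PfMSX-EGFP localises predominantly to the nucleus of HEK293T cells, as expected for a transcription factor.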